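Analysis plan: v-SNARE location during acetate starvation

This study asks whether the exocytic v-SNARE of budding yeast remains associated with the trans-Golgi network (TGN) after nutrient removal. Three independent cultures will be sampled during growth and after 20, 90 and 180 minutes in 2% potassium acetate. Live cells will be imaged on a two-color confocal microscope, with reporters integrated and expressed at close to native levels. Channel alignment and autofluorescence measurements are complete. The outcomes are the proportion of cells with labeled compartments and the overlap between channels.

Most people would begin with GFP-Snc1 and a familiar Golgi label such as Sec7 or a PI4P sensor. At low expression, however, Snc1 is diffuse in nearly all acetate-starved cells, while Snc2 stays bright on a few enlarged compartments. Snc1 alone would therefore give a false negative. The second channel could reinforce the error, because starvation depletes Golgi PI4P and releases its sensors and clathrin. Sec7 is also peripheral and would require validation.

We will proceed as follows.

1. We will fuse one GFP to the N-terminus of Snc2, at the SNC2 locus under the SED5 promoter. An identically built SNC1 strain will serve as a comparison.
2. We will label the TGN with the integral membrane protein Drs2, adding three mCherry copies to its C-terminus. GFP stays on Snc2 because its mCherry fusion is dim. N-terminally tagged Tlg2, an early TGN marker, is our fallback.
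3. We will confirm that growing cells have about four to six TGN puncta, with Snc2 mostly inside the cell and at large-bud necks. Scarce surface signal is acceptable.
4. At every sampling time we will record stacks through entire cells about every ten seconds, since the composition of each compartment changes.
5. For each channel and culture, we will divide the number of cells containing foci by the number examined, and count foci per cell. Drs2 should gather into one to three larger bodies, with a small and growing minority of cells showing none.
6. We will then calculate Pearson correlations within cells that have foci in both channels, reporting how many were excluded. Both proteins overlap more with Tlg2 during starvation, but their overlap with each other must be established here.

These expectations rest on limited evidence from a single background and medium, which is why we include both paralogs. The SED5 promoter only approximates native expression. Diffuse Snc1 will not be interpreted as inactive Snc1.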